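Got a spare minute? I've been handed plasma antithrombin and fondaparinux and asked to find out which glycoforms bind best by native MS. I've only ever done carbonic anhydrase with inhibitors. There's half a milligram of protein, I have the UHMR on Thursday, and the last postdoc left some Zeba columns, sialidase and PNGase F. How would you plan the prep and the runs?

I'd let the glycoforms compete for limiting fondaparinux. It binds at tens of nanomolar, so excess would hide differences.

1. Exchange 100 micrograms into 150 mM ammonium acetate, pH 7, through two Zebas. Desalt further if adducts persist.
2. Treat another 100 micrograms with sialidase overnight on Tuesday, then exchange. This helps assignments but may alter binding, even masking effects of sugars that remain, so run both preparations and trust the untreated ranking wherever peaks resolve. Skip PNGase F, which erases your comparison.
3. Spray 3 micromolar protein with 0, 0.75, 1.5, 3 and 6 micromolar fondaparinux, in triplicate.
4. Start around 1.2 kV with minimal activation, watching for sulfate loss (80 Da).
5. Rank glycoforms by bound/free ratio within each spectrum. The complex adds about 1,508 Da.

Beta antithrombin, roughly 2.2 kDa lighter, should beat alpha. Run protein alone first, since beta can be scarce in purified preparations.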